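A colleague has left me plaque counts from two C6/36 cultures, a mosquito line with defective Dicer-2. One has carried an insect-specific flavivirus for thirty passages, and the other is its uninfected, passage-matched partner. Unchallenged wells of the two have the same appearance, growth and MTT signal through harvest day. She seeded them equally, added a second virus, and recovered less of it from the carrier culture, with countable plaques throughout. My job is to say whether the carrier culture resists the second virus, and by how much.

Seeing C6/36 makes me pause. Cells without working RNA interference can be badly hurt in the first week of infection by a virus that other cells tolerate. If they are challenged during that decline, they yield little virus simply because they are dying, however carefully they were counted. With a freshly infected culture of unknown health, I would hold off.

These carriers, though, are long past that stage, and they grow and metabolise like their partners for the whole assay. Poor health is not available as an explanation, so I can take the plaque counts at face value.

I will convert counts to titres by dividing plaques by the dilution and the volume plated. For each independent experiment I will take log10(titre from the partner culture / titre from the carrier culture), then report the mean and its confidence interval. A value of one would mean a tenfold reduction.

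My answer will be that this persistently infected culture partly excludes the challenger, by the amount calculated. I will attach the growth and MTT records and send it back to her.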